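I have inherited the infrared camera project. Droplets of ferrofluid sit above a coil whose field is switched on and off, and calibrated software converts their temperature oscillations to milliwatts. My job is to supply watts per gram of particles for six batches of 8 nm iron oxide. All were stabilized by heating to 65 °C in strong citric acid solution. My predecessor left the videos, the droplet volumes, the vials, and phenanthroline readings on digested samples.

The camera takes care of the milliwatts, but which grams do I use? Digestion makes all iron look alike. With this recipe, perhaps half was already dissolved or reduced to paramagnetic specks, neither of which warms a droplet appreciably. Measuring heat optically doesn't change that, so the colorimetric mass would make the particles look weak.

I'll book the magnetometer for all six vials, since I can't trust one correction factor across batches. For each, I need a frozen aliquot of known volume and a sweep to about 5 T. Once water and holder are subtracted, I'll fit the straight tail and take its zero-field intercept. Taking the top reading would let the paramagnetic iron back in.

Intercept divided by aliquot volume and by roughly 50 A·m²/kg gives magnetic oxide concentration, c. I should confirm the treated cores are still 8 nm, because my answer is proportional to that assumed magnetization. Then I divide each droplet's power by c times its volume.

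The phenanthroline numbers remain useful: 0.70c over total iron gives the magnetic fraction, which should approach one in a citrate-free control.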